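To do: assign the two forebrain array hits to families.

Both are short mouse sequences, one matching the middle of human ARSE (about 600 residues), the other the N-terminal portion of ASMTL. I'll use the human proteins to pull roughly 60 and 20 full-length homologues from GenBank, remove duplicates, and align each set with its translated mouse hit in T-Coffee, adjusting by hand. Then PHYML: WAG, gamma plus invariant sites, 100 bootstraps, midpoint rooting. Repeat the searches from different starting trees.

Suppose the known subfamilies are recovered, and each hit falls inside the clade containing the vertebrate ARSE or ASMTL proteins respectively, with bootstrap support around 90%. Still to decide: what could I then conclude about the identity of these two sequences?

PHYML calculates likelihoods column by column and treats gaps as missing data, so each mouse fragment is placed by the residues it has, while the full-length proteins define the subfamilies. Could the empty columns misplace it? Too few informative residues would mainly give unstable placement and weak support. Recovery of the known subfamilies, with each hit inside one at about 90%, argues against that here.

I could therefore conclude that the hits very probably represent mouse orthologues of ARSE and ASMTL, which is stronger than the original similarity matches because related family members were compared. Annotate them as partial sequences of putative mouse Arse (sulfatase family) and Asmtl (Maf-like N-terminal region).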